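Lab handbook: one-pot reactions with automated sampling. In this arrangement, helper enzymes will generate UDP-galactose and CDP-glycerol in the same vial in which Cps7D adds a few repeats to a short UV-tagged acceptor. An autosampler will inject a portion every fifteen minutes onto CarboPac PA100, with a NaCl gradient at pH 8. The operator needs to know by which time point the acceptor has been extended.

1. Withdraw and stop a gel aliquot at every time point. The automated trace cannot time short extensions, because galactose advances elution and glycerol-phosphate delays it about equally. Several complete repeats leave the peak almost in place, however the donors are supplied.
2. Sample a parallel vial containing everything except acceptor. Polymer started from scratch has no tag, but it takes up the stain.
3. Begin with 10 µl of aliquot and 10 µl of 2 M sucrose, which makes the sample sink into the well.
4. Run both series on 25% PAGE alongside unreacted acceptor. Separation by size and charge exposes the growth.
5. Stain with Alcian blue/silver and compare matching times. Only acceptor-dependent products count. Leave repeat numbers unassigned, as gel resolution at one to five repeats is not established.
6. Reserve the automated trace for single transfers and longer polymers, which do shift.
7. Record the earliest aliquot with new acceptor-dependent products as the time by which extension has occurred.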